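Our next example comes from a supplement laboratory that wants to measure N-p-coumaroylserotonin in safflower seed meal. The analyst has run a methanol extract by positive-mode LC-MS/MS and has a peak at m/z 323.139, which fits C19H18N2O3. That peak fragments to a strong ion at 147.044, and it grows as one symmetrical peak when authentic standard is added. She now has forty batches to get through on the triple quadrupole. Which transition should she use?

She should use 323.1 → 147.04, tuned on the standard. Borrowing a standard's transition fails when the sample holds an isomer with an oxygen on the other side of the amide bond. That can happen in beer from Fusarium-infected malt, where the same precursor gives cinnamoyl at 131.05 and the extra oxygen belongs to the amine. But look at her extract. It gives the coumaroyl ion itself, leaving 176.095 for serotonin, and it coelutes with the standard. She can optimize the collision energy, prepare her calibration curve and run the batches.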